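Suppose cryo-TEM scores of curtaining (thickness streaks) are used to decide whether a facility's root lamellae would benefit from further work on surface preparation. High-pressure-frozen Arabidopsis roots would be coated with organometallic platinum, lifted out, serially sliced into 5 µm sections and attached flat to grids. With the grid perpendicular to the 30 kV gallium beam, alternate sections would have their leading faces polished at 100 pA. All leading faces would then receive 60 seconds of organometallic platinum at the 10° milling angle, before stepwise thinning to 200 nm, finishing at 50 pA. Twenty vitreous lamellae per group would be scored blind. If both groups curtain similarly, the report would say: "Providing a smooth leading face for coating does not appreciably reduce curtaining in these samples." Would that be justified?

The proposed statement requires a fair comparison, a score sensitive to curtaining, and a real difference in leading-face smoothness when the platinum is applied. Alternating sections balances the tissue, coating and thinning are shared, and scoring is blind. Twenty vitreous lamellae per group could reasonably reveal a large benefit, although excluding a modest one depends on the scatter.

The difference in smoothness, however, rests only on the word "polished". A current of 100 pA is gentle, but the finish of an ion-milled wall also depends on the surface through which the beam enters. With the section lying flat and the grid perpendicular to the beam, that entry surface is the section's broad upper face. It was exposed by serial slicing, after the first platinum coat, and the second coat arrives only after polishing. The polish therefore cuts through unprotected material, where slicing relief, frost and contrasts between cell walls and vacuoles can cast streaks down the leading face.

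Would those streaks matter? They would form ridges and grooves across the width of the face that the beam meets almost head-on during thinning at 10°. The 60-second coat might soften that relief, but could also follow it, leaving the kind of uneven edge that seeds curtains. Polishing may thus exchange one rough face for another, and nothing in the plan measures whether it does. Labs report mixed results on how well an unprotected polish suppresses curtaining.

Similar scores could then mean either that smoothness matters little or that this polish never delivered it. The final TEM images cannot separate these readings, and they point in opposite directions for the facility, since the second calls for more work on surface preparation.

The statement would not be justified. The report should say, "This polishing step, applied without a protective coat on the beam-entry surface, did not detectably reduce curtaining," and leave the value of a smooth face open. Any broader conclusion should wait for low-dose SEM images, taken before coating, showing that the treated faces really are smooth and the untreated ones rougher.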